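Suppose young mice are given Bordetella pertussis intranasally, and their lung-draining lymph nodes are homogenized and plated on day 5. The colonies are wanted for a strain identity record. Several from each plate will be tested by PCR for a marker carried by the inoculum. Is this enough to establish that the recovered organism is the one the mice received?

A colony grows from viable bacteria somewhere in the sample. Grinding erases their position but preserves their genotype, so a plate can answer questions about identity even though it cannot locate anything.

Position matters when the claim is entry into lymphoid tissue. Some pertussis strains give positive day-5 node cultures while sections show them only at the capsule or outside it, so that claim needs counts from stained sections.

This record concerns identity alone, and a bacterium carries the same marker wherever it sat. Plate as planned, and run the PCR alongside the inoculum.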